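Mast cells are packed with granules, which probably explain why antibodies stick to them indiscriminately. In flow cytometry, a control omitting the antibodies misses this, and the cells get misclassified. Antibodies of irrelevant specificity expose the error.

Vortices appear when acid and base are fed into a shallow well to switch a surfactant on and off. They look surfactant-driven, but persist when a surfactant precursor is withheld, possibly through buoyancy.

Each error emerges only when the material stays and its special property is removed.

**Worked case**

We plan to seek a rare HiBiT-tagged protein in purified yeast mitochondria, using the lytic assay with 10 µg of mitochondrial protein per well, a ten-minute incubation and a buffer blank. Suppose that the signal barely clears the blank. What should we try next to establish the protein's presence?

Loading more is tempting, but mitochondria, like the antibodies and feeds, might contribute an effect themselves. More material would then give a brighter false positive.

This is unverified for mitochondria. However, untagged MMLV/VSV-G virus-like particles produce lytic HiBiT signal invisible in buffer or untransfected medium, so weak readings need a matched untagged comparison.

Purify about three independent batches from the untagged parent strain. Read these beside the tagged mitochondria at equal protein, raising both inputs together. A real signal should exceed the untagged mean by more than three standard deviations of those batches. Confirm a weak positive by immunoblotting.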